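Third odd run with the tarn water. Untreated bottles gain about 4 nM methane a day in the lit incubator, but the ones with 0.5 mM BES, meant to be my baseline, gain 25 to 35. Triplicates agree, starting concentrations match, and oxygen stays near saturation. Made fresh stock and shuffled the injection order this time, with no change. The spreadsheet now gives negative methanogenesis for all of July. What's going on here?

The BES is most likely stimulating methane production, which it can do many times over in lit, oxygenated lake water, so it isn't a valid baseline. Your subtraction gives the methanogenesis inhibited minus whatever BES adds, hence the negative numbers. Fresh stock and shuffled injections make handling errors unlikely. I'd consider four causes:

1. Other microbes are making more methane in response to BES. This is my best bet. Photosynthetic bacteria are candidates, though the mechanism is uncertain.

2. BES, or an impurity in that lot, is feeding methane formation, perhaps through photochemistry with the tarn's organic matter. Try another supplier, and drop BES if the effect persists.

3. The extra peak is ethylene, which BES breakdown can release and a short, hot column may merge with methane. Inject a mixed standard, and lower the oven temperature if they overlap.

4. BES is suppressing methane oxidation, revealing production that is normally consumed. If so, plain water with a methanotroph inhibitor such as difluoromethane should show a similar gain.

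Check the peak first, since that takes an hour. Then run whole and 0.2 µm filtered water, with and without BES, in light and foil, in triplicate. Add BES in pure water as a blank. Extra gain in lit filtrate points to photochemistry, whereas gain only in whole water implicates organisms or particles. Also try untreated water at about 500 µmol photons per square metre per second. A similar rise suggests phototrophs, although light also inhibits methane oxidation.

For July, report the untreated 4 nM a day as net production and the difference only as the net effect of BES. If you still need the archaeal share, use carbon-13 labelled substrates supported by mcrA transcripts from untreated bottles.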